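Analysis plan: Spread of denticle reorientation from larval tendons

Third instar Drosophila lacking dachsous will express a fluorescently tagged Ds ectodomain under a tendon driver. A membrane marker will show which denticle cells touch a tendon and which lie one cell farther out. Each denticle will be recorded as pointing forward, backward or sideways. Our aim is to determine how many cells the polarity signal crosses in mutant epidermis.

Comparison with plain ds− larvae can overstate range, because remote rows can shift even without Ds's binding partner, Fat. We will therefore raise four driver-carrying genotypes: ds− with the construct (A), ds− without it (B), ft− with it (C), and ft− without it (D). Group D is essential because the mutants start with different patterns.

Polarity, scored blind, is (forward − backward)/(all denticles). Each row's specific effect is (A − B) − (C − D), assuming similar nonspecific effects in both mutants. A row counts only when its confidence interval across larvae supports a shift toward the source and intervening cells also respond.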